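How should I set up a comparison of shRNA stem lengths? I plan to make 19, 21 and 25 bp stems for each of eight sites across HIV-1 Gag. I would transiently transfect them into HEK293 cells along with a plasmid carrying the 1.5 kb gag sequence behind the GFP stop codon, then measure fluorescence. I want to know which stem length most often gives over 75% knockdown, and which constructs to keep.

Putting every construct on one full-length reporter is the usual choice, but it will understate most of your hairpins. In transient HEK293 assays, anti-Gag shRNAs generally knock down a 1.5 kb insert less well than a short fragment. Expect a gap of about 15 percentage points on average. Since you are counting passes at 75%, a useful stem design could appear to fail at many sites.

I would do this instead:

1. Map your eight sites and cover them with gag fragments of 425–650 bp. Three or four should be enough. Make sure the whole target of the longest stem lies inside its fragment.
2. Clone each fragment directly after the GFP stop codon in a separate plasmid.
3. Test each hairpin against the fragment containing its site, with all three stems for that site on the same reporter. Cotransfect an untargeted red reporter, and give each GFP construct its own empty-vector and non-targeting controls.
4. Run flow cytometry at 48 hours. Divide green by red, divide that ratio by the matching empty-vector ratio, and subtract from one to get fractional knockdown. Repeat in independent transfections.
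5. Compare stems within each site. Favour constructs above 75% whose red signal stays close to the control's.
6. Test the finalists against the native transcript. Short-reporter results broadly agree with suppression of viral capsid output, but individual hairpins can disagree.

Don't count on the red channel to rescue the long reporter, because the penalty survives normalisation. Sharing a reporter is no guarantee of fairness between sites either. Those farther from GFP tend to look weaker, with plenty of scatter, though nobody can yet say that this distorts the order within one reporter.

Some constructs will be poor on any insert. Build the short reporters first, count your passes on those, and choose the stem length whose winners hold up on the native transcript.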